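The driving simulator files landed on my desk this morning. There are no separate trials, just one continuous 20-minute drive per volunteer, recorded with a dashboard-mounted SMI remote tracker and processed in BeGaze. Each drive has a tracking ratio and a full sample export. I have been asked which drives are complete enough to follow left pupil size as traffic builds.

I can't settle this from the ratios. SMI doesn't treat blink-labeled time as missing, and apparently a blink can run indefinitely, so long dropouts could hide inside one. Even at 98%, a third or more of the left trace might be gone.

I'll count raw left-eye samples with positive diameters and no blink label, divide by the sampling rate, and divide by 1,200 seconds for coverage. I'll also flag blinks over 5,000 ms and inspect both eyes there. How common this is in driving is unclear to me, so I'll plot coverage against the ratios.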